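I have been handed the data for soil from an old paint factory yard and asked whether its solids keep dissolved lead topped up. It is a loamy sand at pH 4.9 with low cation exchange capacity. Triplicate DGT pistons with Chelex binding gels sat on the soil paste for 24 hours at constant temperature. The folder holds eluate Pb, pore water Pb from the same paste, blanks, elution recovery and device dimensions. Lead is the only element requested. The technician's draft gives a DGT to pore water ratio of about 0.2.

The usual approach is to divide the DGT concentration by the pore water concentration and read the result as resupply. Its weakness is that it assumes the sampler only takes metal away. That can fail with TK100 binding layers, which release protons as they collect cations and apparently bring sorbed lead into solution. The ratio can then come out about three to ten times too large, and an acidic sand with little exchange capacity is where I would expect the most trouble.

These pistons contained Chelex, though. The proton release that worries me comes from the acidic extractant in TK100, and none of that touched this soil. Chelex is already the appropriate resin for lead resupply, so I can do the ordinary calculation.

First I'll look over the blanks and the agreement among triplicates, as I would for any run.

Next I need the mass on each gel, M = ce(Vlayer + Veluate)/fe. Here ce is the lead concentration in the eluate, the two volumes belong to the gel and the eluate, and fe is the Chelex recovery in the folder. With ce in ng/mL and volumes in mL, I get nanograms.

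Then comes cDGT = MΔg/(DAt). I'll enter the full diffusion layer thickness Δg in cm, the diffusion coefficient D for lead at the deployment temperature in cm²/s, the window area A in cm², and 86,400 seconds for t. That yields ng/cm³, which equals µg/L.

Last, I'll divide each cDGT by pore water lead in the same units and report the mean R with its spread.

If my arithmetic reproduces the technician's figure, the sampler drew lead down faster than the soil could replace it. I'll write that up as limited resupply over 24 hours, taking the value as it stands. There is no reason to order another deployment.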